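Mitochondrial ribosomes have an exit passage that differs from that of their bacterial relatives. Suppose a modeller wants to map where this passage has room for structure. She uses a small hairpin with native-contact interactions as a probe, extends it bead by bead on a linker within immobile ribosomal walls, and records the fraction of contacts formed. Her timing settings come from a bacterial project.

Borrowed timing must be revalidated, because each addition needs time for outward diffusion as well as local folding. Hurried synthesis can create extra contacts, seemingly by jamming beads together, so a backlog may be mapped as a folding site.

Simulate a few dozen independent chains at the inherited interval and at ten times that interval. Compare average contact fractions length by length, accepting the shortest interval that agrees, within error, with its slower counterpart. The jamming explanation remains tentative; check it by counting beads inside the passage at equal chain length.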